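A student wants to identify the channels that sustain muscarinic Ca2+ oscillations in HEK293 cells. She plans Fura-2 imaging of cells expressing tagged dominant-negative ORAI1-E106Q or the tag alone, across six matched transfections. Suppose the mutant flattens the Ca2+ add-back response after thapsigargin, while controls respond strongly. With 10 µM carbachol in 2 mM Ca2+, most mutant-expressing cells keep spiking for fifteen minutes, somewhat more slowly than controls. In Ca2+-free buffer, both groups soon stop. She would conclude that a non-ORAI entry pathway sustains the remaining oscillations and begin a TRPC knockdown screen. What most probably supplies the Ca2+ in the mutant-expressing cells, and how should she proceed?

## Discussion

The rundown in Ca2+-free buffer says that continued spiking needs entry from outside, but it does not identify the channel. Six matched transfections and a tag control make a general transfection artifact unlikely, and scoring tagged cells largely excludes untransfected bystanders. The inference therefore rests on whether a flat thapsigargin add-back means that ORAI activity is zero.

Add-back is good at reporting large influx through fully activated channels. Fura-2 sees the balance of entry, buffering and extrusion, so a small surviving current can be pumped out with barely any change in the trace. A dominant negative could easily leave such a current, because it works by mixing with native subunits and some channels may escape. E106Q can also inhibit ORAI2 and ORAI3 through mixed channels, so I would not assume those isoforms are simply spared.

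How much entry do oscillations need? Each spike comes mainly from ER release through IP3 receptors, and with SERCA working, much of that Ca2+ is recaptured. Entry only has to replace the fraction lost from the cell. A trickle that is nearly invisible after thapsigargin could do that, with slower refilling lengthening the interval between spikes. That matches her result. TRPC entry is possible downstream of muscarinic receptors, but nothing here requires it.

I think residual current through native ORAI channels is the most probable source, though these data cannot prove it. She should hold the screen and repeat the carbachol experiment in mutant-expressing cells with about 1 µM Gd3+, which blocks ORAI channels without the inhibition of Ca2+ extrusion seen at millimolar levels. I expect spiking to run down as it does without external Ca2+. Since Gd3+ is not perfectly selective, she should confirm this in ORAI1/2/3 triple knockout cells. Only entry-dependent spiking that survives those tests would justify the TRPC screen.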